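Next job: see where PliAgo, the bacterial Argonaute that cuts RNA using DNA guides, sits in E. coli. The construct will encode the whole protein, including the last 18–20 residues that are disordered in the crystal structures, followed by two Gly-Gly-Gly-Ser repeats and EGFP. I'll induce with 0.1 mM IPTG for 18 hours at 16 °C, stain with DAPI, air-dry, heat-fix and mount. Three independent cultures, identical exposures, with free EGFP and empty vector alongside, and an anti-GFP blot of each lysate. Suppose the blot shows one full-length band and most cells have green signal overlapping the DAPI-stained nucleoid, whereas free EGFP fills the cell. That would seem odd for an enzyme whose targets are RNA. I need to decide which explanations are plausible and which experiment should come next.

It helps to compare the amount of protein with what it can bind. Overnight induction might give roughly 10,000 to 100,000 molecules per cell. One chromosome offers about 150,000 nonspecific sites of 30 base pairs, at millimolar base-pair concentrations, so even weak DNA affinity could concentrate the fusion there. The cell has only a few thousand mRNAs, and most ribosomes lie outside the nucleoid. Short DNA guides could well run out, leaving much of the protein empty and free to stick to the chromosome.

The tag could be a concern because many Argonautes bury their C-terminus in the pocket that holds the guide's 5′ end. Here the last 18–20 residues are disordered, which argues against that role. Together with your linker, they give a flexible tether of up to roughly 9–10 nm, against an EGFP about 4 nm long. Obstruction is unlikely, although a full-length band doesn't establish activity.

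Drying and heating can shrink cells and redistribute their contents, which matters when the nucleoid is only two or three resolution widths across. However, free EGFP filling identically treated cells argues against wholesale collapse. Inclusion bodies would usually form polar foci outside the DAPI signal, so they also fit poorly.

I would take the pattern as real nucleoid association at this expression level, which is compatible with cutting RNA. The plausible explanations are nonspecific DNA binding, guide acquisition from chromosomal DNA, and binding to nascent transcripts, with the first my favourite under overexpression. Next, image live cells at lower induction, with and without rifampicin for 15–30 minutes, alongside a guide-binding pocket mutant. Rifampicin expands the nucleoid, so score signal relative to the DNA stain. Loss of enrichment would favour nascent RNA, while persistence would favour DNA binding, and the mutant would show whether either depends on guides. Sequencing co-purified DNA can then identify where those guides originate.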